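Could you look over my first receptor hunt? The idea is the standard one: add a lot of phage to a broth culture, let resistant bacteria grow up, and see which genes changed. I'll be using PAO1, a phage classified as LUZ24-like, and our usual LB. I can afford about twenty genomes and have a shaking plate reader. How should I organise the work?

Spend a day on growth curves before paying for genomes. Your design assumes that the phage removes sensitive cells, and some of its relatives fail to do that in LB despite multiplying. They do wipe out sensitive PAO1 in acetate minimal medium, leaving mutants that lack their receptor, Psl. The evidence covers two related phages in one strain background, and not every lab sees the same thing.

First, run LB against MOPS plus 20 mM acetate, calcium chloride and ferrous chloride. Seed 10⁵ CFU/mL, give half the wells one phage per cell, and record OD600 hourly for 24 hours at 37°C, with three replicates. You want lysis or no growth with phage, and good growth without it.

Next, grow the parent to OD600 0.5 in a medium that gives this pattern. Combine roughly 10⁵ cells and 10⁸ PFU per 200 µL, seal, and shake for 36–48 hours.

Finally, triple-streak independent survivors, verify resistance, and sequence them with the parent. Back up candidates with adsorption and complementation.

Start in LB if it clears, move to acetate if only that clears, and try other conditions if both fail.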